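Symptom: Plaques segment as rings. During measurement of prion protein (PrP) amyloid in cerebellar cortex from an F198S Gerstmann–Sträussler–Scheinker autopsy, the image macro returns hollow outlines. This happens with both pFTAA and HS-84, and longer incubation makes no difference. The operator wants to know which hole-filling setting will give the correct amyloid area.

Likely cause: The holes are the PrP amyloid. Both dyes can leave F198S cores unstained while marking peripheral material, probably amyloid-β. Filling the holes would count that material as PrP.

Remedy: Discard the ring masks. On serial sections, confirm that the centres stain with thioflavin S and a mid-region PrP antibody. Check the rings by amyloid-β double labelling, whether or not tau is present, because their identity is not firmly established. Segment the thioflavin image, subtract amyloid-β rims, and report confirmed cores as a percentage of the sampled tissue area.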